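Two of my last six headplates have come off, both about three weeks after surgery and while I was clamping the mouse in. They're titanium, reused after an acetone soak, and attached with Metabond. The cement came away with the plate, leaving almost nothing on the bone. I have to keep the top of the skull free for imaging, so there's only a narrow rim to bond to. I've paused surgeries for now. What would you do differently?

I'd change the skull preparation first. Clean bone with cement still on the plate means the bone bond failed, so reusing the titanium isn't the problem. Leftover periosteum or moisture is likeliest, with clamping finishing off a weak joint.

Scrape the whole rim clean, lightly score it, and stop all oozing. Apply the green dentin activator for about 10 seconds, rinse and dry thoroughly. Mix Metabond in a chilled dish with in-date catalyst, apply it while runny, and leave it undisturbed for 10 minutes. Put it directly on bare bone, before any cyanoacrylate or clearing layer.

Gain area by extending onto the interparietal and occipital bone and slightly down the sides, as your protocol allows. Seal the skin edge so tissue can't creep underneath. If that isn't enough, add one or two small anchor screws outside the field.

Also test the clamp with a spare plate. If it rocks or flexes as you tighten, realign the holder. Support the mouse's body during clamping, and habituate it first.

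Before restarting, practice on a cadaver and have your vet review the failures, especially if the bone was soft or there was discharge, which suggests infection. Check the remaining four for movement or lifted edges before clamping them again.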